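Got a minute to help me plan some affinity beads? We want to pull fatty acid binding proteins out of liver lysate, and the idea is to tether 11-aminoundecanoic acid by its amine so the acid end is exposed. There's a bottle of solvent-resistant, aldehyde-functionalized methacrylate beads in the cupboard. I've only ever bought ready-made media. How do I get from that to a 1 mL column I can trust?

Couple it by reductive amination, and make a blank column alongside with ethanolamine. The main obstacle is the ligand's poor solubility, so get a clear solution before adding beads.

For 1.5 mL of washed beads, try 5 mL of 10 to 20 mM ligand in 50% ethanol, using one equivalent of NaOH and gentle warming, with dilute carbonate at about pH 10. Add sodium cyanoborohydride to 50 mM in the hood and rotate overnight. Wash with warm coupling solvent, then cap with 0.5 M ethanolamine at pH 8 and fresh reductant for two hours. Wash extensively with aqueous ethanol, 1 M salt and buffer, keeping cyanide waste away from acid.

Estimate loading by titrating a sample against the blank beads. If solubility defeats you, couple the methyl ester in methanol and hydrolyse it within the beads' alkali limits. Alternatively, dissolve excess ligand in 3:2 glacial acetic acid/methanol and form the imine over 3 Å molecular sieves, removing them before reducing in a vented tube in the hood (hydrogen and HCN can form). This suits indole aldehyde resin but may not suit your beads, so check loading on a small portion first.

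Pack 1 mL and load clarified, delipidated cytosol at about 0.2 mL/min, since endogenous lipids compete. Wash with 10 to 20 volumes, then elute with fatty acid or buffered 25 to 50% ethanol.

Trust it when a blot shows liver FABP, around 14 kDa, binding more than on the blank and competed by oleate. Many FABPs bury the carboxylate deeply, so try a longer spacer if binding is weak.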